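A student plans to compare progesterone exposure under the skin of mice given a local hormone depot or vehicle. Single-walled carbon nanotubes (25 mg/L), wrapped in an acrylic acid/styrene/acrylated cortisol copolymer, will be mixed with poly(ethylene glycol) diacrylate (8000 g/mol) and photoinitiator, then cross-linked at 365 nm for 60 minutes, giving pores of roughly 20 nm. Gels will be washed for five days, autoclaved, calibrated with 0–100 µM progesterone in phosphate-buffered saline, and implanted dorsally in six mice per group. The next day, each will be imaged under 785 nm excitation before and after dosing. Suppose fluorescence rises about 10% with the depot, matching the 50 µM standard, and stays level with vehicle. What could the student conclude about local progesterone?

The important detail is the 20 nm pore size. This mesh retains long nanotubes, but it also admits proteins such as albumin, which is roughly 7 nm across. The sensor depends on progesterone reaching sites in the polymer coating, and it was calibrated with no protein present.

For that calibration to hold in a mouse, proteins would have to stay away from the nanotubes or leave their response unchanged. Interstitial fluid contains roughly 10–20 g/L protein, hundreds of times the nanotube concentration by mass, and a fresh wound adds exudate. A day is enough for substantial penetration into a small gel. Adsorbed protein can shift baseline fluorescence and block recognition sites, while albumin also binds much of the progesterone. The response per micromolar is therefore likely to differ from that in saline, probably downwards, by an unknown amount.

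The vehicle group does not correct this. Its level signal argues against drift or an injection artefact, but a sensor that had lost most of its sensitivity would also stay level. Taking a before-and-after ratio corrects for starting brightness without restoring the calibration slope. Even the 50 µM standard needs care, since progesterone dissolves to only roughly 30 µM in water without a cosolvent.

Provided the rise is consistent across mice, the student can conclude that the depot produced a sensor response consistent with increased local progesterone. She cannot conclude that the tissue concentration was 50 µM, or say how many times higher it was than with vehicle.

To obtain a concentration, she should calibrate gels after a day in serum at 37°C and retest explanted gels against known standards. Enclosing them in a dialysis membrane with a cutoff of a few kilodaltons would exclude most proteins while admitting the steroid. Mass spectrometry of locally sampled fluid would then provide an independent check.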